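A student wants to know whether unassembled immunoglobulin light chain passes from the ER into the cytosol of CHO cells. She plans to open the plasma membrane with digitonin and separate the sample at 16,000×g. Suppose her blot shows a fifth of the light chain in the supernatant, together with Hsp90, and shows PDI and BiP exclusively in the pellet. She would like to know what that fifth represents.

**Has a fifth reached the cytosol?**
Not necessarily. Small membranes lacking PDI and BiP can remain suspended with cargo inside. A fifth is the upper bound on free light chain extracted.

**How can she find out?**
She should respin the supernatant at 100,000×g for 30 minutes at 4°C and blot equal cell equivalents, adding ERGIC-53 to her markers. Hsp90 should stay soluble and ERGIC-53 should clear.

**Which number should she report?**
If the light chain stays soluble, her figure stands. If an appreciable share pellets, she should report only what remains in the cleared supernatant.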